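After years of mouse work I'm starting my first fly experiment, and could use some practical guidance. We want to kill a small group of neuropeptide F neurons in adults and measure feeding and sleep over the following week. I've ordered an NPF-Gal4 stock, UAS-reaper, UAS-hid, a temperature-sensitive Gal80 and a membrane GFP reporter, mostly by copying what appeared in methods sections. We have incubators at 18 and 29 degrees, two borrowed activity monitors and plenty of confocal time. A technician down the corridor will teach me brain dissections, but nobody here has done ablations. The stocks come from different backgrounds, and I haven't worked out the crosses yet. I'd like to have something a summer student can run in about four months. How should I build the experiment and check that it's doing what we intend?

I'd combine NPF-Gal4 with tub-Gal80ts in one stock and cross it to flies carrying both reaper and hid, which kill better together. Raise the offspring at 18 degrees, shift adults aged three to five days to 29 for about a week, then record at 25 if possible, since heat alters sleep and feeding.

Check insertion chromosomes and order balancers now. Backcross into one background, such as w1118, for five generations, following eye colour where the markers allow. That takes about ten weeks in a warm room, combining stocks another four to six, and the final cross three at 18 degrees. It's tight, so ask around for ready-combined stocks and pilot in parallel.

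The main risk is incomplete killing, because adult neurons can resist apoptosis. First cross the driver to GFP to learn the pattern. Then stain about ten experimental brains with anti-NPF after zero, three, seven and ten days at 29, counting cells blind against controls. Don't rely on missing GFP, since Gal80 also suppresses it. Stain midguts too, because gut endocrine cells make NPF and affect feeding. If they're lost, you'll need a brain-restricted follow-up before crediting neurons. If neurons survive, try 30 to 31 degrees, or silence them with Kir2.1.

Your essential controls are each parental stock crossed to w1118 and shifted identically. Also keep some flies of all three genotypes at 18 until testing to check for leak.

Two standard monitors hold 64 flies, or about twenty per genotype, so mix genotypes across both and plan three independent runs. Start with males on 5% sucrose and 2% agar under a 12:12 light cycle, discard the first day, and score five inactive minutes as sleep. Measure feeding in siblings by capillary feeder (CAFE) assay, with fly-free evaporation controls, and dissect a sample after every run.

Start weekly crosses a month before the student arrives so that flies are waiting.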